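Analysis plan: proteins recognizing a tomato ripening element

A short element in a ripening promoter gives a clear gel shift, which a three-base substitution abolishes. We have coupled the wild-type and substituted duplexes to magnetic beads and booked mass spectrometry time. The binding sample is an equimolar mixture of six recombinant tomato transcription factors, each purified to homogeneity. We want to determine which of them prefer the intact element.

**Choice of design.** A single parallel pull-down can fail when an unknown factor must be picked out of an extract. Hundreds of nonspecific binders crowd the list, and some of the factor sticks to the mutant beads and looks like background. That calls for preclearing each half on one bead type and moving its supernatant to the other. Our sample contains six known, purified proteins in equal amounts, so there is no crowd to hide a rare factor, and each protein can be measured on both bead types. We will use one parallel pull-down.

**Procedure.**

1. We will confirm that the two bead preparations carry equal amounts of DNA.
2. We will bring the mixture to gel-shift salt conditions and add poly(dI-dC) at a level that preserves the shift. Purified proteins should need little.
3. After saving an input sample, we will divide the mixture equally between wild-type and mutant beads and rotate for an hour in the cold.
4. We will keep the supernatants, wash both bead portions identically, and elute with salt steps up to 1 M KCl.
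5. We will locate the activity by gel shift at matched salt, then submit the active fraction, its mutant counterpart and the input.
6. We will perform the whole procedure three times.

**Analysis.** For each protein and replicate, we will calculate log2(wild-type intensity / mutant intensity), using the same unique peptides in both samples. We will report the mean and spread, and treat consistent enrichment as evidence of preference. Detection on mutant beads will not disqualify a protein, since specific factors also bind other DNA weakly.

**Confirmation.** Enriched proteins will be tested by gel shift, singly and together in case binding needs a partner. Unlabeled wild-type DNA should compete away the shift much more effectively than mutant DNA.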